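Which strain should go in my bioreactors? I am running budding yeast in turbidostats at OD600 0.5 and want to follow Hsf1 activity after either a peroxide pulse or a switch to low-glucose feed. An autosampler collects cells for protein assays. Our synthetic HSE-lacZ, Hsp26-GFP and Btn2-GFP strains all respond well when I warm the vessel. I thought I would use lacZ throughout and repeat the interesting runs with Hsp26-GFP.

Try all three under both treatments first. Despite good heat responses, HSE-lacZ can catch peroxide and nearly miss starvation, while the tagged proteins can show the reverse. Your scheme could therefore skip the feed switch and reject the peroxide pulse.

Vary dose and sampling time, divide each normalized signal by that of a mock-switched vessel, and use whichever strains respond reproducibly to each treatment. One responder makes a candidate, which you verify by mutating its promoter's heat shock elements. Experience differs between labs, so check the pattern in your own vessels.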